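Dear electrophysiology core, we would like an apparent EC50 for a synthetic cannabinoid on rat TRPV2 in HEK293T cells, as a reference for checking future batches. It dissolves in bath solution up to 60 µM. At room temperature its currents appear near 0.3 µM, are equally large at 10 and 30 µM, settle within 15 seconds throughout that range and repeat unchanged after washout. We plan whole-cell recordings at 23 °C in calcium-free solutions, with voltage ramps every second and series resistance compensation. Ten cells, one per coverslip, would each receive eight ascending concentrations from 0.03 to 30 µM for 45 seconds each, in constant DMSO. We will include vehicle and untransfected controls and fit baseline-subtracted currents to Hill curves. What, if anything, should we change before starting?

Your pilot observations cover much of what an EC50 needs. Eight concentrations from 0.03 to 30 µM should give you a baseline, several points on the rise and a plateau, all below the solubility limit. With currents settling within 15 seconds, each 45 second application leaves plenty of steady ramps to average.

The amplifier reports every conductance in the cell and seal, so I would next consider what could pass for TRPV2. Seals can loosen in calcium-free solution, and endogenous TRPM7 current can grow during dialysis. Either could mimic a response to ascending concentrations, but neither should settle promptly, wash out and return unchanged. Your vehicle recordings will also show any drift over the six minutes. A lipophilic compound could act on native channels or the membrane itself, which the untransfected cells address, and constant DMSO removes the solvent as a source of concentration dependence.

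The top of the curve could also be flattened artificially. Desensitisation is unlikely with calcium absent and responses repeating unchanged, and that repeatability argues against sensitisation too. Channel block would have to balance further activation rather neatly to give equal currents at 10 and 30 µM, and nothing you describe suggests it. Voltage error can compress large currents, but you are already compensating for series resistance. Heat activation is not a concern at 23 °C.

Some compound may stick to the tubing and shift the curve. However, the quick settling even at low concentrations argues against slow loading of the lines, and an apparent EC50 under fixed conditions is all that a batch reference requires.

I would start as planned, with no changes to the design. Fit each cell separately and report the mean log EC50 with its spread, so that differences in expression do not weight the result and future batches have a realistic range for comparison. I am confident this will give a usable reference, although only the recordings will tell you how small a batch difference you can detect.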